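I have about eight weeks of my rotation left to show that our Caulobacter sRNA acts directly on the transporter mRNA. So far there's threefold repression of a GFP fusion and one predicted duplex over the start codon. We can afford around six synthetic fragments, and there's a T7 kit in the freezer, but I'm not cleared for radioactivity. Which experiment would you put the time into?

I would put the time into compensatory mutations in your GFP assay. Losing repression with either mutation and restoring it with both is the strongest evidence for direct pairing in cells, and your assay already works.

Spend four fragments on two independent sRNA and target pairs, keeping two for a redesign. Change two or three adjacent bases in the duplex core, preferably by swapping G-C pairs. Spare the start codon and any Shine-Dalgarno sequence, keep coding changes synonymous where possible, and check that both RNAs retain their predicted folds. Before ordering, scan the leader and early coding region for weaker matches to the same sRNA bases, since rescue can fail if a second site is left unrepaired. If you find one and rescue fails, use the spare fragments to compensate it alone and together with the first.

Allow three weeks for cloning, two for measurements and the rest for a second attempt. Test each fusion against empty vector, wild-type sRNA and mutant sRNA in three biological replicates, ideally in an sRNA deletion strain if one exists. Normalise each fusion to its own vector control, and check mutant sRNA levels by RT-qPCR or a DIG northern.

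If cloning stalls or the mutations kill GFP expression, use the T7 kit for a native gel shift stained with SYBR Gold. Start with about 50 nM leader and titrate sRNA up to 1 µM, including the mutants. This shows binding rather than regulation, so it is the weaker result alone. Order the T7 promoter primers now, so the same fragments can double as templates.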